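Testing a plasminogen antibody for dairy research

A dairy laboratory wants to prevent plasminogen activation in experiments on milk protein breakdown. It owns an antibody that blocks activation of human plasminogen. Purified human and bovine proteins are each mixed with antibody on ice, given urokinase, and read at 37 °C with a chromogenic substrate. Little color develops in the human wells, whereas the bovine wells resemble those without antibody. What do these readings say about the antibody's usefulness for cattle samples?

When activation is fast and irreversible, inhibition mainly reflects the fraction of target already bound when the activator arrives. Call that fraction f. With antibody sites in excess at concentration C, free target is captured at rate kon × C and complexes separate at rate koff, so

df/dt = kon × C × (1 − f) − koff × f.

Starting with nothing bound, and writing KD = koff/kon, this gives

f(t) = [C/(C + KD)] × [1 − exp(−(kon × C + koff) × t)].

The first bracket is the ceiling on occupancy. The second is progress toward that ceiling, which reaches 95% at t = 3/(kon × C + koff).

Full color can therefore mean either a low ceiling or too little progress. Cold usually slows association, and an ortholog may be especially slow, possibly because a loop must move to uncover its epitope. The human control has its own rate constants and cannot settle the matter. Warming after urokinase is added starts activation while most of a slow target is still free. It follows that the warm period must come before the activator.

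1. Incubate each species' protein with antibody at 37 °C, initially for 30 minutes, and keep a matching set on ice.
2. Use the expressions above to refine time and dose if constants are known. Constants obtained at 25 °C are approximate here and cannot describe ice.
3. Assess f by native gel shift after each incubation.
4. Add urokinase and read the plate. Include equally warmed wells lacking urokinase, with and without antibody, to detect spontaneous activation. Greater binding should accompany greater inhibition.
5. For partial inhibition, add time until binding plateaus. Then increase C, because time cannot lift the ceiling.
6. Report the outcome with temperature, duration and concentration, treating a negative obtained only on ice as inconclusive.

The algebra is general, but experimental support for this rescue is limited, so the paired incubations must decide the bovine case. Warming cannot supply a missing epitope, and it requires a protein that remains stable.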